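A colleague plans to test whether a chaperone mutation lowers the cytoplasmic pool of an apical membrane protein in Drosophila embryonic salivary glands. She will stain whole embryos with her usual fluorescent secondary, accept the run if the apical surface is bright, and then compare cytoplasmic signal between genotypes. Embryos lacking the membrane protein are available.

Apical brightness does not validate the cytoplasmic measurement. In zebrafish hair cells, conjugated secondaries label bundle Cdh23 while missing the wild-type cell-body pool, which hides its reduction in mutants. Her fly protein may or may not behave likewise.

She should first stain wild type with the same primary, comparing her method against biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide. Signal must drop in protein-deficient and no-primary controls. Cytoplasm that stays blank cannot report loss. I recommend amplifying if that alone exposes a specific pool, and keeping her secondary if the pools match.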